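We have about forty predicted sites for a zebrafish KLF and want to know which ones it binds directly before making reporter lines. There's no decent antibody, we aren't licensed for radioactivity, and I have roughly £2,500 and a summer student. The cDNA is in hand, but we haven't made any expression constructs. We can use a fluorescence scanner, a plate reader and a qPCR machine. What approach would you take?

I'd purify the zinc-finger domain and run fluorescent competition gel shifts. One labelled probe then serves for all forty sites, with no antibody needed.

1. Clone the three fingers, with about 15 flanking residues where available, into a His-MBP vector. Full-length KLFs are largely disordered and harder to make. Allow three weeks for cloning and purification.
2. Express in BL21(DE3) overnight at 18°C with 0.2 mM IPTG and 50 to 100 µM zinc sulfate. Purify on amylose with a 1 M salt wash to remove bacterial DNA, and make MBP alone as a control.
3. Order a roughly 30 bp known KLF site with a dye your scanner reads, such as Cy5, and the candidates as unlabelled oligo pairs with their genomic flanks.
4. Titrate protein against 5 nM probe in 20 mM HEPES pH 7.5, 75 mM KCl, 10 µM zinc, 1 mM DTT, 5% glycerol and 0.1 mg/ml BSA, with about 25 ng/µl poly(dI-dC). Run cold 6% gels in 0.5x Tris-borate, omitting EDTA throughout because it strips zinc.
5. With about half the probe shifted, test each competitor at 10-fold and 100-fold excess, adding protein last. Include unlabelled control and mutant sites on every gel.
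6. Confirm the best five or so with directly labelled probes and motif-mutant competitors.

Budget roughly £500 for unlabelled oligos, £700 for labelled ones and £800 for cloning and consumables, leaving £500 for repeats. It should fit into eight to ten weeks, especially if you clone before the student arrives.

If your plate reader measures fluorescence polarisation, the same competition in plates is quicker and better for ranking affinities. If the protein is insoluble, try wheat germ translation. Binding in vitro won't establish occupancy in embryos, so if you need that, inject tagged KLF mRNA and do ChIP-qPCR against the tag. Before raising lines, compare wild-type and site-mutant reporters in injected embryos.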